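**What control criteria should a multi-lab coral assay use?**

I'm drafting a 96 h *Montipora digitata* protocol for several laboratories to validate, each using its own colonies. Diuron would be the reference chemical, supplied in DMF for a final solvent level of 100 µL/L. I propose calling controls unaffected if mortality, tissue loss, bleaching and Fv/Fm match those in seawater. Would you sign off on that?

**Accepted answer**

Not yet, because every laboratory could meet those criteria with corals that are reacting to DMF. It causes dose-dependent ejection of mesenterial filaments, likely beginning under your chosen level, while your four criteria show no detectable effect at 1,500 µL/L over 96 h. That is established for one clone, so each site needs to check its own.

Any site using DMF should first hold six fragments in it and six in seawater, all housed separately, for 96 h with renewal at 48 h. Score ejection blind by stereomicroscope. Enlarge and repeat the check if counts differ by just one or two. With an obvious increase, remove DMF or recheck at roughly 6 µL/L or below. With none, proceed at equal DMF throughout and keep scoring ejection in every run.

Happily, diuron needs no carrier. Stir 50 mg/L in seawater for at least 48 h at 26.5 ± 1.5 °C, settle for at least 1 h, and prepare dilutions from the central 80%. Renew midway and analyse new and old water. I would make that preparation mandatory at every site.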